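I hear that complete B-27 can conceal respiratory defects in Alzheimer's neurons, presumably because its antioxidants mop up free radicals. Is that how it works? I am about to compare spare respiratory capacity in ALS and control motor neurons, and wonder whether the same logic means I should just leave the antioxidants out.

Presenilin-mutant Ngn2 neurons look normal at day 12 in rich medium, while a B-27 minus antioxidants recipe started on day 5 exposes a deficit by day 20, or day 12 with miR-9/9* and miR-124. Antioxidant protection is the best guess, but that recipe also drops NT-3 and triples dibutyryl-cAMP, and either might be responsible. Labs disagree about the effect itself, and ALS motor neurons need not share it.

Grow both genotypes in both media, measuring capacity and cell numbers on both days. Switch only if a deficit repeatedly emerges or grows while controls remain healthy.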